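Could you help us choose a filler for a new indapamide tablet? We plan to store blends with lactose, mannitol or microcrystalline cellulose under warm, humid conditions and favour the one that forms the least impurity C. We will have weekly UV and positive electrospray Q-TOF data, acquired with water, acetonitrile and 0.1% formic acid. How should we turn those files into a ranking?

The ranking depends first on measuring the right peak. Impurity C may appear mainly at m/z 147.0917, so using only its [M+H]⁺, 149.1073, could make every filler look harmless. Extract both at ±0.003 Da.

Run a freshly prepared standard in full scan at low collision energy. If both ions coincide with its UV peak, try 147.0917 first and retain the ion with the better repeatable signal-to-noise ratio in spiked blends. Choose 149.1073 if the lighter ion is absent or elutes separately. If only the lighter ion appears, adopt it once NMR or a new lot verifies the standard.

Integrate only at the standard's retention time. The protonated aminoindole degradant also gives 147.0917 and could distort your ranking, so confirm its separation if you can get some.

Check that the ion ratio is stable over concentration and injection order, then calibrate in each blend. Plot impurity C against storage time alongside the remaining indapamide, measured at 366.0674. Favour the filler that forms the impurity most slowly while also preserving the drug.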